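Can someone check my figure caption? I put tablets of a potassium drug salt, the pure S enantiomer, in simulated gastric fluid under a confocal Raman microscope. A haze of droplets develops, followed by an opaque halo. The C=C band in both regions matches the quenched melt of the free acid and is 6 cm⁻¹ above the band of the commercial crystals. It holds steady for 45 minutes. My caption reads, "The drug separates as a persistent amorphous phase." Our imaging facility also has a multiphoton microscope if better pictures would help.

Your caption needs a measurement you haven't made yet, which is an independent test for crystallinity. The commercial powder represents just one possible packing. Another could have its C=C band right on the melt's, so the droplets could crystallize with no shift at all, and even remain spherical. The evidence for this is limited to a single drug, so I can't give you odds, but you can check.

Run fresh tablets and collect separately from the tablet face, haze and halo, starting at first clouding and continuing through the 45 minutes. Measure straight away without drying, and look between droplets as well as within them. Follow the pH too, as your salt may raise it enough to redissolve material.

Most importantly, use that multiphoton microscope to look for second harmonic generation in every sample. Crystals of a pure enantiomer are noncentrosymmetric and can generate it, while bulk amorphous drug cannot. A real signal is a narrow line at half the laser wavelength, such as 500 nm for 1000 nm excitation, whereas fluorescence is broad. Turn the polarization before trusting a dark region. Register the images with Raman maps, ideally fast stimulated Raman ones, so you don't count undissolved potassium salt as product. If you later try the racemate, switch to polarized microscopy or diffraction, since its crystals may be centrosymmetric.

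Then compare full spectra against salt, crystal and melt, watching for shifts and shoulders, including at 2850–3100 cm⁻¹. Average roughly five crystal orientations to even out the reference intensities. Follow up any suspect form with powder X-ray diffraction, allowing for changes on drying, and run replicates because they may give different forms or mixtures.

Keep your caption only if everything matches the melt and no order appears. For now, write, "The band differs from that of the commercial crystals, consistent with either amorphous drug or another polymorph."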